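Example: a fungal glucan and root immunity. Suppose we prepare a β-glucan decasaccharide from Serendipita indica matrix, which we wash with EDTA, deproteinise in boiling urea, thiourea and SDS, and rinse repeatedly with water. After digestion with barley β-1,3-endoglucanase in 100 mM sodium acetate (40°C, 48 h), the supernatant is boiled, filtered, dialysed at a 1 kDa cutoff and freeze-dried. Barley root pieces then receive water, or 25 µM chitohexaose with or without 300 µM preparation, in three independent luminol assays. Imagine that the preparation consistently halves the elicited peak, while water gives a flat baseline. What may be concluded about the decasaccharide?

A hexose decasaccharide weighs about 1.64 kDa, so 300 µM is roughly 0.5 mg/mL. Residual thiourea, EDTA or SDS could lower luminol emission by scavenging oxidants or disturbing roots or peroxidase, but would probably need to reach micromolar levels or more. As a rough estimate, four twentyfold rinses and a thousandfold dialysis reduce even molar thiourea to about 10 nM, leaving room for reconcentration on drying. Acetate enters later, but dialysis should reduce 100 mM to roughly 0.1 mM or less. These small solutes cross the membrane much faster than the sugar, and boiling and filtration should remove enzyme activity. Carryover is therefore an unlikely explanation.

The other question is where the sugar acts. It supplies about 3 mM glucose residues, against probably micromolar peroxide. Sugars react slowly with peroxide itself but can intercept derived radicals, so reduced light could reflect oxidant removal as well as reduced production. Its twelvefold excess over chitohexaose does not establish receptor competition.

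The supported conclusion is that the preparation, most probably through its decasaccharide, halves the detectable chitohexaose-induced oxidative peak. Whether it also suppresses immune signalling remains open. A root-free peroxide, peroxidase and luminol assay, alongside MAP kinase activation in roots, would distinguish scavenging or assay interference from reduced signalling.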